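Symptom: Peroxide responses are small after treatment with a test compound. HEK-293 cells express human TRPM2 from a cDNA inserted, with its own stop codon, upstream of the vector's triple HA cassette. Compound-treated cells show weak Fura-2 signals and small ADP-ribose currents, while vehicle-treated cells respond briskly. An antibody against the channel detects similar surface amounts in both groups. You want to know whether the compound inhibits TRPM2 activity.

The usual approach is to treat the expressed channel as normal and attribute lost activity to the treatment. That can mislead when human TRPM2 is translated through a C-terminal triple HA, which itself suppresses peroxide responses and ADP-ribose currents despite surface delivery. Such a fusion needs trimming to one HA copy followed by a stop.

Here the cDNA retains its own stop codon, so translation ends before the cassette and the channel is untagged. The brisk vehicle responses agree with this. Keep the plasmid and proceed with ordinary pharmacology.

1. Apply a range of compound concentrations, holding the solvent concentration constant.
2. Record with the same pipette ADP-ribose and free calcium throughout.
3. Divide each peak current by cell capacitance, and express the result relative to vehicle.
4. Fit a concentration-response curve, and check washout and cell health.

A reproducible, concentration-dependent fall in current in healthy cells can be reported as inhibition of TRPM2 activity.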